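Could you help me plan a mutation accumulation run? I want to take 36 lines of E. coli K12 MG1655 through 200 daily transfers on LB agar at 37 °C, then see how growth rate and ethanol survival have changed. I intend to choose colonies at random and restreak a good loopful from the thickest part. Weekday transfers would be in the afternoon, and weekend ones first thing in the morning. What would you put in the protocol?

The main change I would make is to replace that loopful with a suspension of the whole colony. The thickest part is normally the center, and under your conditions, repeated center picking produces slower-growing lines that survive ethanol and heat better than edge-picked lines. Both of your measurements are affected. This happens even though each colony grows from one randomly obtained cell, and the differences remain after freezing and regrowth.

Moving to the edge would just favor another region. Nutrient and oxygen gradients may select different cells in different places, or starvation in the center may change the mutations that arise. In the second case, mixing dilutes those mutants rather than excluding them, but under either explanation it samples cells according to their abundance.

Here is the protocol I would use.

1. Establish all 36 lines from a single colony, and freeze that ancestor.
2. Put a dot on the base of every plate before spreading. The isolated colony nearest the dot continues the line, however it looks.
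3. Harvest at one fixed age, including on weekends. Across 8 to 24 h, lines passed from older colonies lose more growth rate per transfer on average, so your shifting schedule adds another variable.
4. Lift the complete colony into PBS, vortex until it is dispersed, and spread a dilution that gives single colonies.
5. Freeze every line in 25% glycerol at −80 °C at transfers 50, 100, 150 and 200.

You should get growth rates between those of center-picked and edge-picked lines. That does not make them unbiased, as random whole-colony sampling still over-represents beneficial mutations in simulations.

Choose a time you can keep seven days a week, such as 10 a.m., and plate from a fully resuspended 24 h colony at that time from the first transfer onward.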